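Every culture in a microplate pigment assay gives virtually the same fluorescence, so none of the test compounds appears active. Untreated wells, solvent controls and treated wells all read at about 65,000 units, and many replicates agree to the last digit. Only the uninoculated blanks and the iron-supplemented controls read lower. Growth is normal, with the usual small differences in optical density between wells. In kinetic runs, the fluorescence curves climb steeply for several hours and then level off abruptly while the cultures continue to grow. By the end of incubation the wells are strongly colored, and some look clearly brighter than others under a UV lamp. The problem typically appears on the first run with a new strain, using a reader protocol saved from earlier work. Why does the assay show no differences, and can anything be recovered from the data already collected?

The detector is almost certainly saturated. A 16-bit reading tops out at 65,535, and the gain saved in the old protocol is too high for the brighter new strain. Every well above that ceiling returns the same number, which explains the identical replicates and abrupt plateau. The blanks and iron-repressed controls are simply dim enough to stay on scale, so the compounds may still be active.

Saturated values cannot be corrected, and dividing them by OD creates false differences. However, three things may be salvageable:

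1. Kinetic readings from before the plateau remain usable. Compare fluorescence per OD at matched growth, or slopes over a shared window, using values below about 50,000. These describe early production only.
2. Any surviving plates can be reread at lower gain. Those kept cold, sealed and dark should give useful comparisons within each plate.
3. Absorbance can stand in for fluorescence if it was recorded or the cultures remain. For pyoverdine, which the iron response suggests, read cell-free supernatant near 405 nm and normalize to culture OD600.

To confirm the cause and set up the next run:

1. Read a fully developed plate at several lower gains. Differences between wells should appear immediately.
2. Choose a gain that puts the brightest well at about half to 70% of full scale, leaving room for compounds that increase production. Keep it fixed across plates. Avoid automatic gain at the start of a kinetic run, when there is little pigment.
3. Read a twofold dilution series of the brightest supernatant. Concentrated pigment absorbs its own excitation light, which can flatten differences even at the correct gain. If the signal does not halve at each step, dilute endpoint samples into the linear range in a neutral buffer.
4. Include compounds in medium alone to detect their own fluorescence, and in pigmented supernatant to detect quenching.

If the software allows it, record two gains at every time point, so that both early and late readings are usable.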